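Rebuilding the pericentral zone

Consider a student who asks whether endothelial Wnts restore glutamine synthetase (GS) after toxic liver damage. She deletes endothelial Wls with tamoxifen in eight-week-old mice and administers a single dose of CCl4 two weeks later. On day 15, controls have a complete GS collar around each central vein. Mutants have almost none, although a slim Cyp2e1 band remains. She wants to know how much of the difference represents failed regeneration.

Possibly none of it does. Deletion alone removes GS, and deletion before dosing can prevent detectable injury even where Cyp2e1 persists. Because this protection is thinly documented, and other zonation mutants remain partly or wholly susceptible, initial damage must be measured in every genotype.

The informative design gives CCl4 while zonation is normal, followed by three daily tamoxifen doses. Day 2 ALT/AST and early histology must show injury comparable to that in identically treated Cre-only controls. Later GS staining is then judged against mice of the same genotype spared CCl4.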